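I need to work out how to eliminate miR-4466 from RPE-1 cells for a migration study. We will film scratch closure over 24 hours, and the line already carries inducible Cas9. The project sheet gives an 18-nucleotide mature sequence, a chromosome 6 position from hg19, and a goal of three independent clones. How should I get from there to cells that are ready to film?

Eighteen bases are slender evidence of origin, particularly in a reference with pieces missing. Whatever those pieces produce can be misfiled under a matching site that did get assembled, and cutting out that site may leave production running.

Most ribosomal DNA is absent from hg19, and miR-4466 matches one of its transcribed spacers. My clones might therefore retain the RNA, close the scratch normally and persuade me that it is irrelevant. Or the deletion might work, since spacer transcription doesn't prove mature output. Published findings on these RNAs point both ways.

I'll begin by searching a complete assembly with the mature sequence, treating all matches as unproven sources. Next I'll delete the chromosome 6 hairpin and verify three clones by sequencing. Before filming, I'll quantify mature miR-4466 in each, alongside parental RNA and a target-free synthetic pool. If it drops to the blank, I have my knockouts. If it persists, I have the other candidates to investigate.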